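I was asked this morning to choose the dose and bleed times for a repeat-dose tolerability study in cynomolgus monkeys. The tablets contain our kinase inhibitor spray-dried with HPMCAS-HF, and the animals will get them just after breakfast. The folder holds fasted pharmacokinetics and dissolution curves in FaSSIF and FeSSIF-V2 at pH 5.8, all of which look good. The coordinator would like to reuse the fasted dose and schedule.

Both choices depend on fed release, which I only know at pH 5.8. Fed monkey intestines reportedly span about 5–6, and HF barely dissolves at the bottom, so trapped drug could crystallize. I'll first run tablets and a crystalline control in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0 for five hours at 75 rpm. If concentrations at 5.0–5.5 only reach crystalline solubility, especially with crystals in the residue, I'll warn of lower, much later exposure. That won't give me a dose correction, so I'd request a fed/fasted crossover sampled to 48 hours.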